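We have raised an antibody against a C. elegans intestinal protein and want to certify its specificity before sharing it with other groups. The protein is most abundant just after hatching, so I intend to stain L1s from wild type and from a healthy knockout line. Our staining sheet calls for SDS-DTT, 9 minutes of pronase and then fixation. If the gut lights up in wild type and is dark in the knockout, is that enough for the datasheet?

It is enough only if antibody got inside the knockout. Otherwise, a nonspecific reagent could pass. Healthy strains vary from roughly 7 to 30 minutes in their pronase requirement, though that range rests on limited experience.

Replace the 9-minute rule with observation. Look at 1–2 µL of each digest at 100× every few minutes. Once broken pieces and specks of single cells begin accumulating, stop that digest with 900 µL L-15 plus fetal bovine serum. Confirm entry with a second antibody against an unrelated internal antigen. If the knockout remains whole after 30 minutes, use an independently constructed one.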